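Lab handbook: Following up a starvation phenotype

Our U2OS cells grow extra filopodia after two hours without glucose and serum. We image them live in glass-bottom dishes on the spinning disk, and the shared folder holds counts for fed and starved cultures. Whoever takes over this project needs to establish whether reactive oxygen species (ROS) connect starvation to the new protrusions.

1. Use LifeAct and omit antioxidant antifades. Fascin overexpression can inflate counts, while antifades can suppress induction.
2. Rinse twice, then starve for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Include glucose add-back, since serum is also withdrawn.
3. **Starve with and without 60 µg/mL catalase.** This is the deciding comparison because catalase removes extracellular H₂O₂. A general antioxidant can mislead: 20 µM propyl gallate increases starvation-induced filopodia, probably by mimicking superoxide dismutase and making more H₂O₂.
4. Give fed cells 0.2 mM H₂O₂ for two hours to see whether peroxide alone suffices.
5. If using propyl gallate, test fed, starved, and starved-plus-catalase dishes with matched ethanol. An enhancement that catalase cancels implicates peroxide.
6. Record number and length separately, since they can change independently. From each experiment's mean counts, calculate fraction inhibited = (starved − starved with catalase) / (starved − fed).

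Suppression in step 3 plus induction in step 4 supports H₂O₂ mediation. No suppression leaves intracellular ROS possible. Evidence for the enhancement is limited, so measure its size yourself.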